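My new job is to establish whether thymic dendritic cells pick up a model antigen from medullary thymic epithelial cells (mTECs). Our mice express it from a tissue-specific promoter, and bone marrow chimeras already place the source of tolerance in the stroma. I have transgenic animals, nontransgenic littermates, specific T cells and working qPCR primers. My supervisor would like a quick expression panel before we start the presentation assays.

The whole claim depends on dendritic cells not making the antigen, and I don't know that yet. The chimeras tell me about tolerance, which leaves open who contains the RNA. The promoter is no guarantee either. RIP-OVAhi gives Ova qPCR signal only in mature mTECs, yet RIP-mOVA gives it across antigen-presenting subsets, dendritic cells included. Antisense RNA may explain this, since random primers copy both strands, as does oligo-dT if both are polyadenylated.

First, I'll sort every relevant population, including plasmacytoid dendritic cells, with littermate cells as my negatives. I must hold back RNA before making cDNA. If ordinary qPCR shows the expected restriction, strand testing will add little.

Second, if extra populations are positive, I'll calculate 2^(−ΔΔCt) for both the transgene and an epithelial marker, normalizing to a reference gene and then to mature mTECs. A transgene value far above the marker argues against epithelial carryover. Pure sorts, DNase and blank no-RT wells would still leave antisense possible.

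Third comes the deciding measurement. I'll reverse-transcribe one aliquot with only the reverse primer, which copies sense RNA, and another with only the forward primer, which copies antisense. A tube with enzyme but no primer will measure self-priming. If that is substantial, I'll move to tagged primers.

Fourth, I'll convert the signals to copies using standard curves and subtract background, giving sense (S) and antisense (A). Every population gets a value for S and S/(S+A).

Fifth, I'll compare those values with in situ hybridization for sense RNA alongside cell markers. The protocol is unvalidated in my hands, and dendritic cells might truly express the transgene.

I'll claim transfer only if sorted cells lacking sense transcript stimulate specific T cells without added peptide. If they are positive and the strand stays unresolved, I'll write that their antigen could be made or acquired.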